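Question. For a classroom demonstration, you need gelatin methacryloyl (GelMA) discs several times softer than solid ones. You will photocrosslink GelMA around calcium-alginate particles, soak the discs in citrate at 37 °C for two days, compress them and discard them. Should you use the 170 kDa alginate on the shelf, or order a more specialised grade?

Model answer. Melting at 37 °C is no concern, because photocrosslinking joins the gelatin covalently.

The plan does ask a large molecule to leave through a mesh, and such molecules can stay behind even when dissolved. Citrate removes calcium, but 170 kDa alginate can remain in GelMA for days, probably because its chains are too long. Laboratories differ on this, so anyone needing empty pores should check with fluorescent alginate. Stirring the stock at 80 °C for three days shortens the chains and can let them clear.

Here, however, only softness matters, and partly leached gels are about as soft as cleared ones. Residue may well remain without changing the demonstration. Use the alginate on the shelf, leach as planned and compress the discs.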